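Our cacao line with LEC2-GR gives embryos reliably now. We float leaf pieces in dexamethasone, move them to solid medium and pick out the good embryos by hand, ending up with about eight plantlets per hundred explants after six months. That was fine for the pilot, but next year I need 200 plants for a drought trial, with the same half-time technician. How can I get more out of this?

I'd multiply what you already get, since 200 plants would otherwise take 2,500 explants before nursery losses.

- Try secondary embryogenesis first. Re-induce cotyledon pieces from good embryos with your usual dex treatment, as they generally respond better than leaves. Stop after one or two cycles to limit off-types.
- If embryos are plentiful but few convert, rinse off the dex thoroughly and compare your medium with four weeks of maturation on 6% sucrose.
- Save labour by transferring whole clusters and picking only once, at the cotyledon stage.
- As insurance, root cuttings from the pilot plants with IBA under mist. Use upright shoots, since fan branches keep their sideways habit.

Start now and aim for 260. Cuttings lack a true taproot, so balance propagation types across drought treatments.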